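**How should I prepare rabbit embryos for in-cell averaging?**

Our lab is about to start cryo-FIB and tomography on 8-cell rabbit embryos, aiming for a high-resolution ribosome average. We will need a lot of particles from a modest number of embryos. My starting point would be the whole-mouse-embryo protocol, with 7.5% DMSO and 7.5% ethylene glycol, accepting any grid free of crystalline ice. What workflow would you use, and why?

I would try isolated blastomeres with much less cryoprotectant. Those from 6/8-cell mouse embryos vitrify reliably at 2.33% of each agent, can be milled automatically, and give better contrast and more lamellae per embryo than intact embryos. Your acceptance rule catches too little cryoprotectant but never too much.

That dose is established for CD-1 cells about 35 µm across, on 200-mesh gold R2/2 grids with a Leica EM GP2, and the resolution gain is established for cytoplasmic lattices. Both need checking for ribosomes in your larger cells.

1. Remove the mucin coat and zona. Digest in 0.5% trypsin with 1 mM EDTA for no more than 2 minutes at 37°C.
2. Stop digestion in 4% BSA with 0.5 mM EDTA, then pipette the cells apart. Mouse cells take a 50 µm pipette, so adjust the bore to yours.
3. Reaggregate some cells and compare blastocyst formation with undissociated, zona-free controls to look for damage.
4. Divide a fresh batch. Give half 3 minutes in KSOM with 1.75% of each agent and 3 minutes with 2.33%. Stopping at 1.75% is insufficient even in mice. Bring the other half to 7.5%.
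5. Scatter the cells on grids, as close neighbors vitrify less readily. Blot for 6 seconds and plunge within about 10 minutes of beginning dissociation.
6. Mill several cells per dose with the same automated program. Use one microscope, match settings, thickness and defocus, and score ice and ribosome contrast blind.

Why are the mouse images better? The reduced dose is a likely cause, but this is unsettled, and differences in hardware and milling could explain much of the gain. Your comparison will show whether dose visibly affects contrast in your cells. The lamella yield is a reason to dissociate whatever the answer.

If 2.33% leaves crystals, move to 3.5% each. If the doses look alike, keep one that vitrifies reliably and improve milling and imaging. If 2.33% is vitreous and consistently clearer, collect your dataset with it.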